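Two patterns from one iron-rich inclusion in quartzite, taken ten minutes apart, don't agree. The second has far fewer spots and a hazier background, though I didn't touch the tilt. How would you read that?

Most likely the beam has amorphized the surrounding quartz, replacing its spots and any double diffraction with haze. At 200 to 300 kV, quartz tends to go before greenalite or siderite, though your inclusion may differ. Drift or foil bending could also remove spots, while carbon buildup adds haze.

1. Check that the inclusion is still centred in the aperture, then rock a degree or two. If the spots return, the specimen moved.
2. Look at lower magnification. Lost diffraction contrast at every tilt indicates damage, whereas a dark deposit over crystalline material suggests carbon and calls for plasma cleaning.
3. Identify which spots vanished, to see which mineral suffered.

If the quartz has gone, leaving sharp, unmoved spots and no new ones, index the second pattern. If the inclusion suffered, trust the first. Then, on a fresh inclusion, align nearby, spread the beam and record diffraction before imaging or EDS. A quick timed series will show how long you have.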